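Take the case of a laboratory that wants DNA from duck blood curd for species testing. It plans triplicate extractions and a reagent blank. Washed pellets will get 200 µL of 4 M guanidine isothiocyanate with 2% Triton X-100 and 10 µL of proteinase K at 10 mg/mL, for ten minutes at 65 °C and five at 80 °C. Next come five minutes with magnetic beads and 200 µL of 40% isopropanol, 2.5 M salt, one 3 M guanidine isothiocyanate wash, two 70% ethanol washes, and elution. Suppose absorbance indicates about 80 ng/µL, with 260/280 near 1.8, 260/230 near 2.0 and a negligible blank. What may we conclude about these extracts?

If your species test later failed despite these readings, I would first look back to the cooking of the curd. Heat fragments DNA, and neither absorbance nor a reagent blank reveals fragment length. However, most molecules would have to be shorter than your target to defeat PCR. Ordinary curd heating should leave plenty of template for amplicons of roughly 100 to 200 base pairs, although long barcodes are less secure in sterilised products.

I would next ask whether the absorbance came from something else. Appreciable guanidine isothiocyanate would depress 260/230, and substantial protein or haem carryover would tend to spoil the ratios. RNA could inflate the concentration somewhat, but duck red cells are nucleated, so abundant DNA is just what you should expect. A trace inhibitor remains possible, though it is unlikely to block amplification after these washes and normal dilution.

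Finally, a wrong answer could come from missing pig or cattle blood in a mixture. Mammalian red cells lack nuclei, so those bloods contribute far less DNA per gram. This matters considerably if you convert DNA proportions into ingredient percentages or seek trace adulteration, but it is not a fault in the extraction.

You can conclude that the method recovered a useful amount of acceptably pure DNA, about 80 ng/µL by absorbance, with no appreciable reagent background. The extracts are suitable to take into short-amplicon species PCR and will probably amplify well. That PCR, with its amplification control and the extraction blank, will establish which species are present.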